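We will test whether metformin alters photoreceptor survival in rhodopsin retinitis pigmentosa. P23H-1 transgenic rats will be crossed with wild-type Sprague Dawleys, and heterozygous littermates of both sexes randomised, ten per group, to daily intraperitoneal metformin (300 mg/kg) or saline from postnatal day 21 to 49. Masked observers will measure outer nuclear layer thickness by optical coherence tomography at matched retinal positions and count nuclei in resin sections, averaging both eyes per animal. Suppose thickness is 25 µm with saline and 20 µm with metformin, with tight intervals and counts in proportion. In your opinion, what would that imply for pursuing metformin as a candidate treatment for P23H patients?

The treated retinas have an outer nuclear layer 20% thinner than controls, and the proportional fall in nuclei shows that this is photoreceptor loss, as opposed to tissue shrinkage. Randomised littermates, masked measurements and tight intervals make metformin the convincing cause.

These rats carry extra rhodopsin copies, so one might ask whether the harm depends on overexpression. Both arms share the transgene, so it cannot itself produce the difference, although it could affect the size of the drug response. For it to restore the case for treatment, lowering gene dosage would have to turn harm into benefit. Nothing here suggests such a reversal, and patients' rods must handle the same misfolding protein. Even if the harm vanished at their gene dosage, there would still be no efficacy to pursue.

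The result argues against advancing metformin as a P23H treatment. It accelerated degeneration in a relevant model, which is a safety signal, although it does not establish that ordinary clinical doses damage patients' retinas.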